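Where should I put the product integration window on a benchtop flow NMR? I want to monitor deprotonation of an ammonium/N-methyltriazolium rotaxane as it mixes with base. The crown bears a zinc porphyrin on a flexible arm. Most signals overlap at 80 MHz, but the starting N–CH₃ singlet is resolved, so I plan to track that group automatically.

Centre the window about 0.6 ppm downfield of the starting singlet. An upfield window copied from porphyrin-free shuttles would miss your product.

Before base arrives, the dication is probably curled up with its porphyrin shielding the empty triazolium. Moving the crown there opens the fold and removes more shielding than it adds. The change in ppm is the same at any field strength.

The offset comes from few compounds and the mechanism is tentative, so start with a generous window and refine it using a fully deprotonated sample.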